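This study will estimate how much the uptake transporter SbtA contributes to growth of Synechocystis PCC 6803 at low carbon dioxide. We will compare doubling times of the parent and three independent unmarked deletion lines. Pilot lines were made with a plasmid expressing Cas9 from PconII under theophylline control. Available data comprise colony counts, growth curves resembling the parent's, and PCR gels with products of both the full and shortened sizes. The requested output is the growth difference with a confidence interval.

Pilot lines will be excluded, since retained wild-type chromosomes could mask a defect. Minimal Cas9 expression favours transformation but can fail to clear some twenty genome copies. We will rebuild with strong Ptrc, its 5′ UTR and constant region, plus tight riboswitch B, avoiding the weak but leaky C. Because this design is sparsely tested, we will confirm killing and wild-type loss on 0.25 mM theophylline. Plasmid-borne PnrsB driving LVA-tagged MazF will allow curing on nickel. Only segregated, cured lines will enter the estimate, with each line counted as one replicate.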